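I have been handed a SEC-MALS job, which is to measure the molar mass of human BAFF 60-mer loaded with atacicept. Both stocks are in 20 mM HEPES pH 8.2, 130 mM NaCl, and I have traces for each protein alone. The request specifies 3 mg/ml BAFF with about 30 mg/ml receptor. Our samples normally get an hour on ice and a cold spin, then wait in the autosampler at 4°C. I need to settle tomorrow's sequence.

Temperature is what I most need to change. This complex drops out of solution on ice, so our usual preparation could leave me measuring nothing but free atacicept. I would be wrong to write off the solid as a crosslinked network, since room temperature brings it back as whole, coated particles.

First I will chill a few microliters and let them warm again. If they clear, I will ice the batch for an hour, spin briefly at 4°C and keep the pellet, saving the supernatant to check for BAFF. That also removes much of the spare receptor. I will dissolve the pellet in the same buffer at room temperature and clarify it without refrigeration.

The autosampler cooling has to be off, or the complex could settle in the vial. The Superdex 200 Increase, buffer and detectors will be at room temperature too.

Recovery has not been established, so I will measure the concentration before injecting. A peak near the void could include aggregates, so I want a gel and micrographs alongside bare BAFF before assigning its mass to single complexes.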